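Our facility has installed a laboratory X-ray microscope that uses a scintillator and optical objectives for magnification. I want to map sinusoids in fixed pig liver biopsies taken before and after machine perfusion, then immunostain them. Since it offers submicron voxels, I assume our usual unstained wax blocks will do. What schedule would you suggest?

Schedule a paraffin test first, since small voxels cannot guarantee contrast. Combine a slender core, lengthy acquisition, drift correction and phase retrieval. Liver performance varies from site to site, so verify against that core's stained sections.

If boundaries stay faint, switch to freeze-drying, which outlines them with air. Acidify fixed, unstained biopsies, rinse away salts, dehydrate with ethanol, snap-freeze and lyophilise. Image them dry before rehydrating and embedding for H&E and immunostaining, validating antibodies against undried controls. Expect largely preserved architecture but lengths about a third shorter, and prepare both time points identically.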